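A stem cell biologist would naturally assume that cells bearing both standard pancreatic progenitor markers will go on to make insulin. Some batches barely do, possibly because they have been partly steered towards intestine. Only the final yield can vindicate a protocol.

Microscopists face something similar in the testis, where a mesh of junctions seals neighbouring cells together. In cross-section, junction proteins can sit in the right place although the mesh is broken and leaks. Both signs require less than success does.

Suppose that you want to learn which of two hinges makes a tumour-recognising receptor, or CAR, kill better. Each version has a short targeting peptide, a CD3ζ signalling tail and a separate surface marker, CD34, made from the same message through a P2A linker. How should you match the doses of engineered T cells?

The easiest thing to count here is again a stand-in, which can survive the failure of what it represents. Like the progenitor markers or the well-placed junction proteins, CD34 may promise too much, leaving a sound hinge blamed for poor killing.

Indeed, one of two near-identical constructs can yield ample marker and almost no receptor, though the evidence is thin and the cause unknown. With a peptide too awkward to stain, first run a western blot against CD3ζ's cytoplasmic region, which detects either receptor. Divide the CAR signal by a loading control, then by the CD34-positive fraction. If the values are similar, dose by CD34 count. If they differ substantially, report the comparison as confounded.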